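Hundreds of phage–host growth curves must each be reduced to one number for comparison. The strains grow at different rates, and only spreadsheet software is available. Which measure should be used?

Use the area under the growth curve, normalised to the same strain's uninfected control on the same plate. The score is 1 minus (infected area divided by control area). Zero means no effect and 1 means complete suppression. It captures both the timing and extent of killing without curve fitting.

Normalising largely allows for different growth rates. For host range or cocktail selection, integrate every curve over a fixed 0 to 24 hours, or the longest period they share if runs were shorter. This includes resistant regrowth and catches phages that lyse only after the control plateaus. Very slow strains may need longer.

Subtract the medium blank first. With times in A2:A50 and OD in B2:B50, the trapezoid area is =SUMPRODUCT(($A3:$A50-$A2:$A49)*(B3:B50+B2:B49)/2). Adjust the ranges to your cutoff and fill across. With evenly spaced readings, simply summing the ODs gives almost the same score. Score each replicate separately, then average, keeping inoculum and MOI constant between comparisons.

If speed matters most, as in production, stop instead when each strain's control enters stationary phase, which gives local virulence. A workable rule is the first time the control reaches 90 to 95% of its maximum OD. If you tested the same dilution series throughout, you can then use the virulence index, which is the area under local virulence plotted against log MOI, divided by the log MOI range.

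Before ranking, check sparklines of the full curves for anything scoring near zero, since a phage that lyses after the cutoff will look inactive. For your shortlist, note lysis time separately, because late lysis and early lysis with regrowth can score alike.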